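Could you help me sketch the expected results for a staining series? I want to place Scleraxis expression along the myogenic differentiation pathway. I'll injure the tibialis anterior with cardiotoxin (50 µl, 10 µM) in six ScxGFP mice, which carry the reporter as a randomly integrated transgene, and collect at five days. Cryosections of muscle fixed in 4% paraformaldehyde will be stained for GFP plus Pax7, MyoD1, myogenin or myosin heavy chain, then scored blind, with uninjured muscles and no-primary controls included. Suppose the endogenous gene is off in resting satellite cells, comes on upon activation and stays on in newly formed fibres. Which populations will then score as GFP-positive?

A resting satellite cell makes no GFP if the reporter follows Scx. After cardiotoxin destroys its fibre, it activates within about a day, divides and accumulates GFP for several days. Its descendants keep expressing as they differentiate and fuse, and prompt fixation traps the soluble protein before sectioning.

A cell returning to quiescence could switch Scx off yet remain green, because GFP persists for roughly a day or more. At day five, however, most Pax7-positive cells are still activated, and differentiating cells are assumed to keep transcribing Scx, so persistence barely alters the pattern.

The insertion site could also drive GFP independently of Scx. To change this prediction, it would have to activate the reporter in resting cells or silence it in activated ones. Nothing here suggests either, and uninjured muscle tests the former.

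GFP should therefore appear in most Pax7-positive cells in the injured region, in MyoD1-positive myoblasts, in myogenin-positive differentiating cells and in new, centrally nucleated, myosin heavy chain-positive fibres. Resting satellite cells and undamaged mature fibres should be negative. Tendon cells and some interstitial cells should be GFP-positive without myogenic markers, providing an internal positive control.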